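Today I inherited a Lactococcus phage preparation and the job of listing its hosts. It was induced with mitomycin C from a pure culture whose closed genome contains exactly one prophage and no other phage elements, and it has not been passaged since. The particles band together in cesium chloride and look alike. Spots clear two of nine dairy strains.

Most people would plate dilutions and credit the hosts to this phage, and here I agree. I would hesitate over an environmental isolate, where lookalike phages can stay together through plaque picking and banding. That would need de novo assembly, then specific PCR if several genomes emerged. My lysate comes directly from a pure culture with only one prophage, so there is no source for a partner. I will titer it on all nine strains and list those giving individual plaques as this phage's hosts.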